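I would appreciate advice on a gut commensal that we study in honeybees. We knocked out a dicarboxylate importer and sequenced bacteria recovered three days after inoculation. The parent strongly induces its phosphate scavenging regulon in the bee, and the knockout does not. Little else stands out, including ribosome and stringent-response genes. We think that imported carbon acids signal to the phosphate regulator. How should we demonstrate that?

RNA-seq describes the composition of an RNA pool without telling you how fast it is being renewed. A knockout that can no longer induce genes may therefore show ordinary ribosome and stringent-response values, and differ mainly in whatever the parent has just activated.

Test that possibility before your signalling model. Build an anhydrotetracycline-responsive fluorescent reporter into each strain and make sure both respond in vitro. Give bees a short inducer pulse either soon after inoculation or on day three, and give matched bees vehicle. Identify the bacteria with a separate label, then calculate, per biological replicate, the proportion exceeding vehicle fluorescence. Obtain viable counts at both times.

You need a responding parent at each time and an early response from the knockout to trust the comparison. If living knockout cells then fail on day three, quiescence is indicated. If they still respond, explore signalling or a different gut microenvironment.

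Restoring expression by complementation would not by itself prove a regulatory link. Quiescence is also only a hypothesis here, as its support comes from one organism in cultured macrophages.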